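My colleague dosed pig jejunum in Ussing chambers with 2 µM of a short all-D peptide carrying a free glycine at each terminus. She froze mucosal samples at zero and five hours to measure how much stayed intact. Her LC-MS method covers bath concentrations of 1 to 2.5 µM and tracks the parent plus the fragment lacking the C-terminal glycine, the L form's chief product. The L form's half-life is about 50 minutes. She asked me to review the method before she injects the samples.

The main change needed is to plan for losing most of the parent. Her range presumes that D-substitution protects the whole chain, yet it leaves achiral glycine unchanged, and gut peptidases can remove an exposed glycine even from a D-residue neighbor.

A better provisional half-life is twice the L value, or 100 minutes. Five hours then leaves 2 µM × 2^(−300/100), or 0.25 µM, well under her lowest standard. Allowing for half-lives of 50 to 200 minutes gives about 0.03 to 0.7 µM. She should extend the curve down to 0.02 µM and verify sensitivity after quenching.

She should also track loss of the N-terminal glycine and of both glycines. The D form may favor a different product, so finding little of the familiar fragment would not demonstrate stability.

Support for the factor of two is narrow, and experience elsewhere is inconsistent. To check it, she should run another chamber with several samples in the first 200 minutes, regress ln(concentration) on time, look for curvature, and calculate the half-life as −0.693/slope.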